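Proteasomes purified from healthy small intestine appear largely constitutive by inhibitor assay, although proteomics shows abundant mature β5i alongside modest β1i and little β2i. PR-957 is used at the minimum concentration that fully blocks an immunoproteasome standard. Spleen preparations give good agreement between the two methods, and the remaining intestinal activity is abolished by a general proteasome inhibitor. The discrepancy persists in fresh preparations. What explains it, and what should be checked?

The likeliest explanation is that the intestine contains intermediate proteasomes and the assay undercounts them. Abundant mature β5i with modest β1i and little β2i points to the single intermediate, β1-β2-β5i. It can need more PR-957 than either β1i-β2-β5i or full immunoproteasome, so your minimum dose may leave it partly active, and that remainder gets scored as constitutive. Spleen resembles the standard, so its agreement does not validate the dose for intestine.

The size of this effect in tissue is uncertain, so start by titrating PR-957 from 10 nM to 10 µM, with 15, 30 and 60 minute preincubations, since inhibition is covalent and time dependent. Run intestine, spleen, constitutive 20S and, ideally, purified single intermediate at matched proteasome concentrations. Further intestinal inhibition while the constitutive control is spared indicates missed β5i. Choose conditions that fully block the single intermediate but spare β5. Without that reference, use the highest dose that spares constitutive 20S and report β5i as a lower bound. Spiking the standard into the intestinal preparation will show whether something is simply consuming the inhibitor.

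If the curve does not shift, consider particles with β5 in one half and β5i in the other, or β5i that is present but contributes little turnover. An active-site probe gel, with and without PR-957, shows directly whether β5i is active and blocked. Also check the β5i to β5 ratio with isotope-labelled peptides, because raw intensities can mislead.

To establish the intermediate composition, immunoprecipitate native β5i and blot for β1, β1i, β2 and β5. Activity that resisted your original dose should also fall in the depleted supernatant. If no selective dose exists, use probe labelling or Ac-ANW-AMC instead.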